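A hasty reader would say that embryonic striatal neurons ignore the guidance protein EphB1, since they spread evenly over stripes that repel their neighbours. Yet they collect on stripes coated with five times as much. The lower dose probably signals too faintly to halt them.

My other reading was on rat touch testing, in which filaments of rising stiffness are pressed against the skin until the animal pulls away. A feeding rat's chin often needs more force than the paw set provides. In both accounts, the customary test ends before the response begins.

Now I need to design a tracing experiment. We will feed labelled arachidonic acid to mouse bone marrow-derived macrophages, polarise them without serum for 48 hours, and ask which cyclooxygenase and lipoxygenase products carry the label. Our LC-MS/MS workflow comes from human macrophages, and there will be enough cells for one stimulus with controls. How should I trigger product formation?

Whatever I pick will set the line between detected and absent, and a choice made for livelier responders can draw that line wrongly. By habit I'd take the human-cell trigger, ionophore A23187 at 2.5 µM for 15 minutes. That would be my standard stripe or paw filament. Since only part of each product will be labelled, a weak response could persuade me that the label never enters the minor pathways.

In these mouse cells, ionophore can give substantially less product than Staphylococcus aureus-conditioned medium. The analogy wouldn't have told me that, because this changes both agent and duration, and which matters more is unknown.

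I'll use one ready-made, sterile-filtered batch, at 15 µL per 1.5 mL PBS with 1 mM calcium chloride, for 3 hours at 37 °C. Since the advantage isn't consistent between labs, I'll check viability and confirm induction against 1% uninoculated broth and a cell-free blank before interpreting any missing label.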